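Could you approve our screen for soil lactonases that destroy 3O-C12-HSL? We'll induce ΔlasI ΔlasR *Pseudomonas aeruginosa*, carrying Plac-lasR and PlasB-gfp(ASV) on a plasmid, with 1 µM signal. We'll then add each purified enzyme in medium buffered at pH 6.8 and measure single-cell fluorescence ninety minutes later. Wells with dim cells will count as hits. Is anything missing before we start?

Spontaneous ring opening at high pH is the familiar worry, and your buffer covers it.

However, you are trusting engineered parts to turn a readout both on and off, and those parts work only as well as the host lets them. A readout that never rises mimics inhibition, while one that clears slowly conceals it.

Plac-lasR can produce no detectable receptor activity in this species, probably through poor transcription, making every well a hit. If the cells do light up, GFP(ASV) can linger with a half-life around six hours, so good enzymes would be missed. Other labs' experience is mixed, so check both before screening.

Compare your strain with a reporter-carrying ΔlasI host that retains chromosomal lasR, giving each solvent or 1 µM signal for six hours. Use the latter unless yours proves to be complemented, and time the fading after washout.

I'd also incubate enzyme with signal first, then add uninduced cells and read after at least six hours. Since 1 µM could be well above or below saturation, pilot log-spaced doses from 1 nM to at least 10 µM. Confirm the plateau, resolve the midpoint with extra doses, and screen near it.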